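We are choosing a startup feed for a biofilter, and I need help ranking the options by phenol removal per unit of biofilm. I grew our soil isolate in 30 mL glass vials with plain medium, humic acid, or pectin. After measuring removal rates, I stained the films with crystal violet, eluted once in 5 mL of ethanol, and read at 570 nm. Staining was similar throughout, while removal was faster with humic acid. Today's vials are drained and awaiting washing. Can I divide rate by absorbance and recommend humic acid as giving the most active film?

Your denominator comes from a single ethanol extraction of films whose composition the feeds could have changed. If the humic acid film holds crystal violet more tightly, you will underestimate its staining and overestimate its activity per unit. A larger film could pass for a more efficient one, and consistent replicates would give no warning. Whether these feeds have that effect needs checking, so rescue the vials before they are washed.

1. View them against a white background and record any remaining color by feed.
2. Add 5 mL of 10% (v/v) acetic acid to every vial, including plain-medium controls and those that appear clear. Shake gently for an hour, wetting the whole stained band, and read at 570 nm against acetic acid. This is the essential measurement.
3. If any color survives, repeat for all groups until readings approach the blank.
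4. Take uninoculated vials of each feed through incubation, staining, and the same extractions. Use them as blanks, since these additives can bind dye and humic acid is itself colored.
5. Prepare crystal violet standards separately in ethanol and in the acid, because the solvent affects absorbance. Fit absorbance against concentration.
6. Calculate each extract's dye mass as blank-corrected absorbance × dilution factor × volume / slope. Add the masses for each vial.
7. Divide ethanol mass by total mass to estimate recovery. If recovery is nearly complete or equal among feeds, your original denominator is adequate for ranking.
8. Otherwise, divide each vial's removal rate by its total dye mass. Compare feeds with confidence intervals, and report both dye fractions alongside the ranking.

If humic acid still leads, you can recommend it for removal per unit of stained material. If its advantage disappears, the faster removal may simply reflect more film. Before claiming that individual cells are more active, measure cell numbers independently, because crystal violet also stains the matrix.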